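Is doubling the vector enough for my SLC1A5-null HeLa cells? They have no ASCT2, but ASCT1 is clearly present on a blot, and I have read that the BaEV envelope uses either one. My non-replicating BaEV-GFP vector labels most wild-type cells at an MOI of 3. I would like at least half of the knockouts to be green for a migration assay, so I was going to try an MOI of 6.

Doubling will almost certainly fall short. Your titre mainly reflects ASCT2. Human ASCT1 supports fusion but very little BaEV vector entry, so expect an effective titre roughly a thousandfold lower and around 1% positives at best. Use a VSV-G vector instead, or a tracking dye for a short assay.

If BaEV is essential, test several doses on your clone alongside wild-type and ASCT1/ASCT2 double-knockout cells. Subtract the double-knockout background and plan from the measured fraction. The size estimate rests on limited HEK293T evidence, so your HeLa cells need their own measurement.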